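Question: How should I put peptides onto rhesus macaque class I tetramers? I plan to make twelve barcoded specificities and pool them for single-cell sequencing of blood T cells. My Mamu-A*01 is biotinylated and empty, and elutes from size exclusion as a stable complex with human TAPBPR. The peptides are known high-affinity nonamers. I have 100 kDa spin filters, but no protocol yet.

Best answer: Most people would ask whether a human chaperone recognises a macaque molecule, but your stable complex settles that.

Think instead about getting the two apart. A helper that protects a vacant site by distorting it can make even a good ligand settle in slowly, and filtration separates only what has already dissociated. Any TAPBPR carried into your pool could catalyse peptide swapping, leaving barcodes that report the wrong specificity.

I can't predict your allele's speed. HLA-A*02:01 can shed TAPBPR within an hour, whereas mouse H-2Dd still carries it then, however thoroughly washed, and has a staining EC50 about 2.5-fold higher than when fully loaded.

So give each peptide a night at 4 °C, in tenfold molar excess over monomer. With barcodes attached, block with biotin and wash each preparation separately with about 1,000 volumes of PBS. Compare them with a no-peptide control on SDS-PAGE, and pool only those that have lost the 45–50 kDa TAPBPR band.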